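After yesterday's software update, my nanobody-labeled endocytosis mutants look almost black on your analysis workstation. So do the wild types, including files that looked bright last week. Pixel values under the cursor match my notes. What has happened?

The update has almost certainly changed the display range. Your pixel values match your notes and last week's files look dark too, so the data are fine. The viewer is probably showing the full 16-bit range, 0 to 65,535, while your signal occupies only the bottom few thousand levels.

In Fiji, open Image > Adjust > Brightness/Contrast and click Auto on a bright image, which should bring it straight back. Other viewers have an equivalent contrast control. Then use Set to give mutants and wild types the same minimum and maximum, so they're visually comparable. Avoid Apply, which rewrites pixel values. If files keep opening dark, turn Autoscale back on in the Bio-Formats import options. Your measurements are unaffected, so you can carry on analyzing.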